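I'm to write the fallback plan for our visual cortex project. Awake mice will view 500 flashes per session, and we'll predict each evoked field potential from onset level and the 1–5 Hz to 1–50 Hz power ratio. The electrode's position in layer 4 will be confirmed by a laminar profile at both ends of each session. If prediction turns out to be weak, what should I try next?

A misplaced or drifting electrode is what everyone will suggest, but the two profiles would rule that out.

I'm more interested in the constant that we never chose ourselves. When a feature is defined under one set of conditions and reused under another, it may no longer capture how the system varies. The failure then happens upstream of the model, where a bigger model can't repair it.

For us, that constant is a 5 Hz boundary from anesthetized work. It understates predictability in the barrel cortex of awake mice, probably because their states differ across a much broader range. Visual cortex may behave likewise, in which case we could buy denser probes or abandon the project for nothing. That is only a suspicion, but extra channels don't help in barrel cortex, and reanalysis costs no animals.

So my first fallback is to refit the numerator, recording by recording. I won't simply adopt barrel cortex's typical 1–27 Hz. I'll try a few lower bounds from 1 Hz and upper bounds from 5 to at least 40 Hz, selecting by five-fold cross-validation within 70% of the trials. If the band was the trouble, the remaining 30% should show an improvement larger than two resampling standard errors, while shuffled trials should stay unpredictable.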